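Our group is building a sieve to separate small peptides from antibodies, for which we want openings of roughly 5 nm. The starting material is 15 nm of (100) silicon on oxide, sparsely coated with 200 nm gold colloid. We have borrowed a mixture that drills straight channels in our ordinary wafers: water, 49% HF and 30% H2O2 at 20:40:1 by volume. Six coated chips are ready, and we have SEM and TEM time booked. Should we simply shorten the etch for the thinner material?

Change the mixture to 160:320:1, made fresh, and etch for about a minute. This takes the peroxide from roughly 160 mM to 20 mM while leaving the HF concentrated.

In an ordinary wafer, gold can keep sinking. Your film has oxide just below it, which is probably why large particles with ample oxidant move along the surface instead. They leave cuts less than 10 nm wide that can run for micrometers, spoiling a sieve's size cutoff. A briefer etch might shorten those cuts, but you cannot rely on it to make them round. Nor is 40 or 80 mM peroxide dependably low enough.

Try one chip first, since the guidance rests on qualitative evidence from slightly thicker silicon. Cover exposed backside oxide and use a 10–20 µL drop with full HF protection, because even a small splash can kill. Scan several-micrometer SEM fields, and halve the peroxide at constant HF if slits appear. Once slits are absent and the oxide undercuts are circular, confirm diameters near 4–5 nm by TEM and process the other five chips.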